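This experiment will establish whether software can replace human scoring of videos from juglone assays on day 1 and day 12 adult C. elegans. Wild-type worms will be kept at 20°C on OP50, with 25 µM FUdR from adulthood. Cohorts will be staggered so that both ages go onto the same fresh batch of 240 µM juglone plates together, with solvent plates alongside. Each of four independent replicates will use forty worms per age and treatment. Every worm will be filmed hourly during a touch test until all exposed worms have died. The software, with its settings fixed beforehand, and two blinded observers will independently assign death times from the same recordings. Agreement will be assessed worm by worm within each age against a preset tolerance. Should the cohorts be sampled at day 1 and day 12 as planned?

By day 12, many worms barely move, and a living one may answer a touch with only a twitch of the head. Software could easily miss that and call death early, while doing well on vigorous young adults. That difficulty makes the old cohort valuable. Since agreement is assessed worm by worm within each age, good performance on young animals cannot hide poor performance on old ones, and fixed settings prevent anyone from tuning the discrepancy away.

The cohorts do differ in more than age. The older worms will have spent much longer on FUdR, which can alter stress resistance, and they include only animals that survived to day 12. Those differences would trouble me if I were measuring how aging changes juglone resistance. Here, though, each worm's recording is compared across scorers. Anything that hastens or delays its death does so for the software and both observers alike. All three might also mistake a paralyzed worm for a dead one, but that is a limit of the touch test, and the claim is only that software can stand in for people reading these videos.

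Could agreement come too easily? If the old worms all died before the first hourly recording, matching death times would say little. I would expect deaths at this dose to spread over several hours, though I cannot be certain, because juglone is unstable and its potency varies. Even with rapid killing, the solvent plates supply sluggish, living worms of the same age, so a program that simply called every old worm dead would be caught. Sharing fresh plates keeps exposure comparable, and four replicates give 160 exposed worms per age, enough to reveal frequent disagreement and compare it with that between the observers.

I cannot predict whether the software will pass, but I am confident that this is a fair test on the animals it is meant to score. I would sample at day 1 and day 12 as planned.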